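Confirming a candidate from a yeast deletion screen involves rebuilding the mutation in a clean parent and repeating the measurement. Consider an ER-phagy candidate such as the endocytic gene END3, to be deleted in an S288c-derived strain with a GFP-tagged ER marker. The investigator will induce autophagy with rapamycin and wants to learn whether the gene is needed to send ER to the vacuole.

The customary approach reuses the screen's 16 h treatment, assuming that the remake will survive as well as the library strain. Fresh end3Δ, however, is temperature sensitive and becomes too damaged to score, whereas the library strain is hardier, probably because of a suppressor. This qualitative contrast involves one library strain and may not extend to other genes.

Verify the library deletion by PCR, and compare high-temperature growth with the parent and two remakes. Above all, count dead cells in the remakes after 3 and 16 h in 200 ng/mL rapamycin.

The short alternative begins with 90 min in 250 μM IAA to deplete degron-tagged End3 and Pan1, or in 250 μM CK-666 to inhibit Arp2/3. Add rapamycin and score Atg40-Atg11 colocalization at 3 h in living cells, with vehicle, pre-rapamycin and IAA-treated wild-type controls. Depletion prevents the normal rise, and CK-666 strongly inhibits it. A normal result would not exclude a later block.

Retain the 16 h assay when the remakes survive, and use acute depletion when they die.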